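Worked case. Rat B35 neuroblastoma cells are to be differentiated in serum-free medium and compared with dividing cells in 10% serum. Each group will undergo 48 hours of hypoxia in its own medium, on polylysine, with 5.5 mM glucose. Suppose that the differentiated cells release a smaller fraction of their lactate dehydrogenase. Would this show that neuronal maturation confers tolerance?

The groups differ in their present stimulation as well as their history. When energy is rationed equally, the more heavily driven system tends to run out first.

Here only the dividing cells have serum urging them to synthesise protein. The others might subsist on glycolysis, and their thrift would be mistaken for a benefit of maturation.

Serum removal alone can largely prevent hypoxic injury in one human neuroblastoma line, probably by sparing ATP. Evidence from other cells is mixed, so in B35 it is a possibility to be tested. Expose both cell states with and without 10% serum for 24, 48 and 72 hours, using matched blanks and normoxic controls. Protection that follows the medium would point to serum. In that event, compare the two states with full serum in both deoxygenated media.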